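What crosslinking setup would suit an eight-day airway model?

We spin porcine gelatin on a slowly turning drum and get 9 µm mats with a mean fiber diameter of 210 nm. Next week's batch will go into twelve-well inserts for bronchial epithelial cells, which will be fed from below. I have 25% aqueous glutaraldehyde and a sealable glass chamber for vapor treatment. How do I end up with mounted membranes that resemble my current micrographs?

Gelatin fiber diameters measured before crosslinking may not survive it, because the vapor carries water that can thicken and join the fibers. Cutting the glutaraldehyde concentration sacrifices durability, so give the moisture somewhere else to go.

Cover your drum with about 175 µm of electrospun polyvinylpyrrolidone (PVP), then spin the gelatin on top. Keep the pair desiccated until you expose them together over your 25% solution for 90 minutes, sealed, at room temperature in a hood. The PVP turns into a film, apparently by taking up water, yet the gelatin above should remain open and unthickened.

Use that brittle film to carry the dry membrane into the insert, gelatin side toward the cells. Once it is clamped, soak off the PVP. Follow with four hours in 2 M glycine, two buffered saline washes, and equilibration in medium.

Support for this approach is still slim, so run a matched sample without PVP and size about 100 fibers before and after exposure. Also confirm that a spare lasts all eight days.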